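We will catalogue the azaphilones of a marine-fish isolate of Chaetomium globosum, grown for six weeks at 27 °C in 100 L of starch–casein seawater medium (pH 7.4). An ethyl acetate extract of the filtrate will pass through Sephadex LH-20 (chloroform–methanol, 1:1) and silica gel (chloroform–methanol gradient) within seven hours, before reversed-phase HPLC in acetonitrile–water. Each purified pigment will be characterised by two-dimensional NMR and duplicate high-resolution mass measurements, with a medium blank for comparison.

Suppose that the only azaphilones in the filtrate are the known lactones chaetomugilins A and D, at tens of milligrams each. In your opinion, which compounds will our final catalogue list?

Let's follow a molecule of chaetomugilin A or D out of the filtrate. We have stipulated that it survived the culture, so only the work-up can change it. It first moves into ethyl acetate, leaving behind the salts and most of the amino compounds that could replace its pyran oxygen with nitrogen. It then spends up to seven hours surrounded by chloroform and methanol, on the columns and waiting in fraction tubes.

Could methanol open its lactone and give us a methyl ester that we mistake for a new metabolite? That generally needs base, appreciable acid or prolonged heat. Our molecule has a lactone held in a fused ring system, and it meets neutral solvent at room temperature on essentially inert LH-20, followed by only weakly acidic silica. To isolate roughly a milligram for two-dimensional NMR, we would need several per cent conversion, and these conditions are unlikely to give more than traces.

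Its hemiketal is the more responsive site. Protonation and loss of water could lead to a methyl ketal, 14 mass units heavier, or a dehydration product, 18 units lighter. Our medium blank would not reveal either, because it contains no pigment to convert. But these reactions also need effective acid catalysis, and a few hours on methanol-covered silica is far milder than treatment with acidified methanol. The molecule then passes into acetonitrile–water, where the methanol exposure ends, and should reach the spectrometer with its original structure.

We should therefore expect our catalogue to list chaetomugilins A and D, with no additional azaphilone in characterisable quantity. If a minor methylated or dehydrated relative did appear, we would check a fresh, methanol-free extract by LC–MS before crediting it to the fungus, but the purification is reasonable as planned.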